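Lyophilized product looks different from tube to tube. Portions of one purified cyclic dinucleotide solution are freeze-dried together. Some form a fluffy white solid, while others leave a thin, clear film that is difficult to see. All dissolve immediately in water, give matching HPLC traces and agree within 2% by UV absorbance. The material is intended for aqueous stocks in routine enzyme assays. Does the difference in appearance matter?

No, the difference doesn't matter for your assays. The portions came from one solution, dissolve immediately and match by HPLC and UV, so you can use them interchangeably.

A fluffy solid forms when the sample stays frozen while the ice sublimes, leaving a porous network behind. If a tube warms enough to soften or thaw, that network collapses into a clear, glassy film of the same compound. Small differences in freezing rate, fill volume or position on the dryer are enough to do it, especially with very little solute or with triethylammonium salts. Fluffy material can also shrink to a film when it meets humid air.

A few habits make either form easy to work with:

- Let cold tubes reach room temperature and spin them briefly before opening, since the solid picks up moisture and loose flakes escape easily.

- Run the water down the walls, vortex and spin again, because a film can sit above the reach of a small volume. Label the tubes with their contents in nanomoles so nobody discards one as empty.

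- Set the stock concentration by UV, using the extinction coefficient for your dinucleotide and a dilution reading between about 0.2 and 1. Weight is less reliable because it includes variable water and counterion.

- Keep dry tubes tightly capped with desiccant at −20 °C, and freeze stocks in small aliquots, typically at 1 to 10 mM. Films can retain slightly more moisture, so you might as well use those first.

If you ever want a uniform powder for weighing or shipping, redissolve it in a small volume of water with no organic solvent, freeze it hard in liquid nitrogen and get it under vacuum before it can soften. For this batch there is no reason to dry anything again, so go ahead and make up your stocks.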